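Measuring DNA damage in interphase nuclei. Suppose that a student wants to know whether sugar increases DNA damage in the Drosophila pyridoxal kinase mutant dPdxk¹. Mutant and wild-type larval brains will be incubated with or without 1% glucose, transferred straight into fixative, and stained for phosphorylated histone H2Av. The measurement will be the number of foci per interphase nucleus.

Foci arise where H2Av is phosphorylated around DNA breaks, and they can be counted without arresting mitosis. This matters because glucose-treated dPdxk¹ brains partly resist colchicine, with about two fifths of mitotic cells keeping spindles. Metaphase studies therefore need tubulin staining and, if spindles survive, tyrosine with a check on breakage.

This experiment uses no colchicine and scores interphase nuclei, so the resistance is irrelevant whatever its cause. The student should add no tyrosine, stain and image all groups alike, and compare foci on coded slides as planned.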